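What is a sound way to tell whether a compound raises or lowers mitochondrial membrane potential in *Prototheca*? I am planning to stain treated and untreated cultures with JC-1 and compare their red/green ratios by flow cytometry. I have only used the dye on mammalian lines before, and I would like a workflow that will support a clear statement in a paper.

Your statement will depend on whether a known depolarizer lowers the ratio in your cells. In *P. wickerhamii*, the uncoupler CCCP can markedly raise it, so a simple comparison of treated and untreated cultures could give you the mechanism backwards. The evidence comes from one strain stained for 30 minutes with one kit, and the cause is unknown. Your strain might respond normally, so find out as follows.

1. Before the main experiment, treat cells with vehicle or with CCCP at several doses, such as 5, 20 and 50 µM, and then stain them.
2. Include dye-free samples, both with and without your compound, to reveal background and drug fluorescence.
3. Inspect red and green separately, because a ratio hides which channel moved.
4. If CCCP does not lower the ratio, use the same reagents on a mammalian line known to respond normally. Failure there too points to the reagents or cytometer.
5. If only the alga misbehaves, try adjusting dye loading or using another potential-sensitive probe. Neither is an established remedy in *Prototheca*, and either must pass its own uncoupler control.
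6. Put vehicle and CCCP tubes in every experimental run, even after a good pilot, and check that the treated cells are intact.

When CCCP clearly lowers the ratio in that run, and treated cells are intact and free of drug fluorescence, read JC-1 as you would in your mammalian lines.

When CCCP raises the ratio, leaves it flat or was left out, even "consistent with hyperpolarization" overstates a rise. You cannot invert the scale, because the dye may not be reporting potential at all. Reactive oxygen assays, integrity stains and electron microscopy can show injury, but they cannot validate the dye or supply the direction. Report the fluorescence change with the control result or its absence, and claim at most a possible mitochondrial perturbation of unknown direction.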